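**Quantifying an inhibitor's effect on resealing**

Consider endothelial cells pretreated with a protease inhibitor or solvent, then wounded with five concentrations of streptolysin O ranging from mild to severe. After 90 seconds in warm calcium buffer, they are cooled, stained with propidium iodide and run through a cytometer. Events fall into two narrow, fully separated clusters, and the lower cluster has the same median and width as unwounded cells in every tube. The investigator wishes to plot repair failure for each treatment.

Draw the customary boundary midway between the clusters and apply it to all tubes. Take the percentage above it, P, and the matching unwounded percentage, P₀, and plot 100 × (P − P₀)/(100 − P₀) against concentration. Before attributing a difference to repair, establish that both groups are equally permeabilized in calcium-free buffer, preferably including a dose below saturation.

A midway boundary misleads when cells close only partly. Their modest dye uptake raises the lower peak or fills the gap, and they are scored as recovered. Such data need a boundary immediately above the unwounded population. A lone mild dose with five minutes of recovery may hide the defect altogether.

Here, however, the lower cluster stays put and the gap stays clear, even after brief recovery from severe injury. There are no partly stained cells to misclassify, so the customary analysis stands.

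Reports of partial resealing are inconsistent between laboratories. Recheck the histograms with each new cell type or compound, and confirm the conclusion by microscopy.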